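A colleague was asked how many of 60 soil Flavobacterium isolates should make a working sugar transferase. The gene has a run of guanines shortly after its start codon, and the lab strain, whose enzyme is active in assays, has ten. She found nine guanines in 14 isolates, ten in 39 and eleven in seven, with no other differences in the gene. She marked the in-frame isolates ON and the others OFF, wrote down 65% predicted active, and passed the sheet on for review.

A repeat inside a coding sequence sets the reading frame and also encodes part of the protein. Gaining or losing three bases therefore changes the enzyme by one amino acid, which can abolish activity even though translation continues normally. This matters when a collection contains in-frame lengths that differ from a proven active allele. Those lengths have to stay unresolved until someone assays them.

This sheet contains none. Subtracting the active length of ten from each observed length gives −1, 0 and +1. Every in-frame isolate has the same gene as the lab strain, so it encodes the very protein already known to work. The nine-base and eleven-base alleles shift the frame near the start, far too early to spare a functional enzyme.

Her scoring is right as it stands. The 39 isolates with ten guanines are ON, the other 21 are OFF, and the predicted active fraction is 39/60, or 65%. She can report that single figure without further assays.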